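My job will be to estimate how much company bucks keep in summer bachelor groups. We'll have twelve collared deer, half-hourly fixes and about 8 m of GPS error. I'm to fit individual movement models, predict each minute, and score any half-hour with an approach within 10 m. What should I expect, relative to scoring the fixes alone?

It sounds like simply looking more often, but the observations are also being replaced with estimates, made one subject at a time. More looks guarantee no loss only if the original looks survive. When estimates shift by something near the cutoff, they may not.

So I expect new contacts between bucks that rarely meet, but can't promise an increase for regular companions. Their rates may fall, probably because separate smoothing pulls their tracks apart for many minutes running. They would then seem less sociable than they are, despite the any-minute rule.

Since the losses could outweigh the gains, I'll plot interpolated against raw half-hours per day, with one point per pair and group-mates marked. For points below the line of equality, I'll examine predicted separations at the observed contacts, and wherever those contacts have been erased, I'll give the raw rate as well.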